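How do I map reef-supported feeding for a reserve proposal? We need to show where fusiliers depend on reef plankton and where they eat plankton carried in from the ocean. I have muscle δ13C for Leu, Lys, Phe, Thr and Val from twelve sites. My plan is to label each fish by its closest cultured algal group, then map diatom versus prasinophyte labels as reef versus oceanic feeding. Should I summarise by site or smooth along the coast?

Check the labels before choosing either, because you have no isoleucine. Cultured diatoms and prasinophytes overlap on your five amino acids, so your map could show noise or uniform feeding where a real difference exists. Missing lysine would have been tolerable, since both groups still separate from each other and from dinoflagellates and raphidophytes.

Take the cultures with all six amino acids, subtract each sample's mean, drop one redundant column and run linear discriminant analysis with leave-one-out validation. Repeat from the raw values with your five. Compare the diatom and prasinophyte cells of the confusion matrices, since decent overall accuracy can conceal one merged pair. The overlap is known from a single library, so you need your own error rate.

If they merge, ask the laboratory whether Ile can be recovered or rerun. Pooling the pair would remove the very contrast you want to map. Failing that, compare individual centred amino acids among sites. Higher Phe with lower Thr and Lys tentatively suggests reef feeding, which you should check against consumers from known habitats. Even with Ile, labels show resemblance and cannot give diet percentages.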